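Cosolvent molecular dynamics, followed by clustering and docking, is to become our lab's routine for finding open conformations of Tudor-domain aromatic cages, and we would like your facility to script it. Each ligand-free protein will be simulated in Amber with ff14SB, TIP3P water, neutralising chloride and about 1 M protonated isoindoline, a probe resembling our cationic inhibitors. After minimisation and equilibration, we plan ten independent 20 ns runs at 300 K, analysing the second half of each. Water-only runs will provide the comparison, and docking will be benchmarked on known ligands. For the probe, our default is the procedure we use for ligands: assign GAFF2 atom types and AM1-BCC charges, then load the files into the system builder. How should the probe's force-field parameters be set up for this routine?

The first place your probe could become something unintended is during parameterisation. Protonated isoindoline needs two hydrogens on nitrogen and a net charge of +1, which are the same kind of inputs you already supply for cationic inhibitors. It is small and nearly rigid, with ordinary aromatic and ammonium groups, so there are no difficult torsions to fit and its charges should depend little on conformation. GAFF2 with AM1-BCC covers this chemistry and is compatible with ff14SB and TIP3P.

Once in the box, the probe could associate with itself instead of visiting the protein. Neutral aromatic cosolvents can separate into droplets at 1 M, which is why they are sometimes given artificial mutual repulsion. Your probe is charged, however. That helps only if the repulsion survives in your solution, and you are also adding roughly 1 M chloride, which damps it within a few ångströms. The charge also sits at one end of the molecule, leaving the benzene ring free to pair with a neighbour. This makes clustering conceivable without telling us that it occurs. The missing piece is a result observed when this probe was simulated: under GAFF2 and TIP3P, it can π-stack enough to spoil mixing despite its charge. Support for that is limited, so look for persistent stacks in one short, unmodified run.

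We should write the script expecting to need a correction. Your usual atom types and charges can stay, with a neutral dummy atom fixed in the middle of each benzene ring. Between dummies, we would use a Lennard-Jones potential with Rmin = 12 Å and ε = 0.0001 kcal/mol, and we would switch off their interactions with everything else. This keeps probe rings apart while letting each approach the protein as before.

Once a repeat of that short run shows a uniform solution, we can reuse the modified probe for every Tudor domain.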